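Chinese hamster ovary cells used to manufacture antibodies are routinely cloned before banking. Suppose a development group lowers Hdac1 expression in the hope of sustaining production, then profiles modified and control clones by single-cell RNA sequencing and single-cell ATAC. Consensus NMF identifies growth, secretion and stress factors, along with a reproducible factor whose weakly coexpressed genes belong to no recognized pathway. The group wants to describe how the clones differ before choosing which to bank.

A factor is a weighted gene list, and two cells can score highly on it by expressing different parts of that list. It may therefore measure variability. Filtering it out would then make heterogeneous clones appear uniform.

The analysis starts with a combined factorization of modified and control clones, with usage normalized to a sum of one per cell. Establish whether modification increases the candidate and whether baseline identity has its own factor.

Two statistics are central. Similarity is the median pairwise Pearson correlation between cells, computed on a factor's top 20 genes in the top 5% of cells with nonzero usage, over 200 samples of up to 100 cells. Compute gene-gene correlations alongside it, benchmark against coherent programs, and repeat those correlations across equally sampled usage bins. A variability axis never becomes coherent. The second statistic is the Spearman correlation between median clone usage and dispersion, the median distance to the clone centroid in 30 principal components. Include only clones with at least 20 cells.

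Neither statistic has a universal cutoff, so interpretation rests on a null. Permute 1,500 variable genes and the candidate's top 50, each independently across cells. Refit at the same rank for 30 shuffles and recompute both statistics, retaining the observed dispersions. Then P = (1 + null values at least as extreme)/(1 + null factors). Variability predicts lower similarity and a higher dispersion correlation.

Independent support comes from correlating each factor's clone-level usage with median ATAC peak entropy across cells in well-detected regulatory peaks, where the candidate should be distinctively positive. Verify associations at matched depth and within modified clones. Other host lines may replicate the properties with other genes.

Concordant results define a signature-poor axis of transcriptional variability. Dependence on quality indicates a technical factor, and mixed results remain unresolved. The approach rests on one regulator in pancreatic cancer lines, so it needs this validation in production cells.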